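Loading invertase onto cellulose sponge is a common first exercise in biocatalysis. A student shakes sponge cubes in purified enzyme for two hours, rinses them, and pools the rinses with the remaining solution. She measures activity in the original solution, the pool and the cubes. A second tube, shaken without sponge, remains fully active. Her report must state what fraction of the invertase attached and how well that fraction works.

Both answers should rest on protein measurements. Shaking with a solid can inactivate enzyme that stays dissolved, and subtracting activities counts this loss as attachment. The second tube cannot reveal the problem because it contains no sponge.

Measure total protein in the original solution (P₀) and the pool (P₁), blanking with buffer shaken with sponge. Confirm that nothing has precipitated. Divide the starting activity by P₀ to obtain the specific activity a₀, and assay the cubes under matching conditions to obtain A_obs. Then calculate:

Yield = (P₀ − P₁)/P₀

Effectiveness = A_obs/[(P₀ − P₁) × a₀]

Suppose 10 mg and 2,000 U become 8 mg and 1,200 U, with 200 U on the cubes. Yield is 20% and effectiveness is 50%, whereas activity alone would suggest 40% and 25%. The fall from 200 to 150 U/mg exposes the inactivation.

The size of this error varies, so always compare specific activities in your own system. Use these formulas only with nearly pure enzyme, and label any activity-based yield as apparent.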